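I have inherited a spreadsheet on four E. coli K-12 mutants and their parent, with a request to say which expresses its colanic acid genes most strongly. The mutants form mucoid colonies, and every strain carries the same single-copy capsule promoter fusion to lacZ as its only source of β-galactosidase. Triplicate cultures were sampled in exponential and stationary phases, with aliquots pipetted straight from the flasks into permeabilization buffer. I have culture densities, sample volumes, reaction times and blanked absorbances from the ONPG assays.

The main job is to convert each reading to activity per amount of cells. I will calculate Miller units as 1,000 × (A420 − 1.75 × A550) / (minutes × ml of culture × OD600), using reactions within the linear range.

Does the capsule complicate this? It would if I were ranking by sliminess, because shed colanic acid can make a modest expresser look impressive, while a strong expresser that anchors it looks unremarkable. It would also matter if the cells had been collected by centrifugation, since anchored capsule can keep them in the discarded liquid.

These numbers come from a transcriptional reporter, though, and the aliquots went directly into the assay. Colony appearance never entered the measurement, and there was no harvest in which to lose cells. I can use the spreadsheet as it stands.

I will average the triplicates, divide by the parent's activity, and send back a ranking of promoter activity for each growth phase, with the variation among cultures shown.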